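Three days after polyethylenimine carries a gene editor into cultured human cells, the edited share may start falling. The edit is permanent, but its carriers probably took up the most toxic reagent, and their neighbours outgrow them.

Yeast edited with a plasmid bearing a duplicated promoter show a related bias. Large colonies are less often edited, probably because recombination has rid them of the costly cutting machinery. In both, multiplication rewards the least burdened.

**Worked case.**

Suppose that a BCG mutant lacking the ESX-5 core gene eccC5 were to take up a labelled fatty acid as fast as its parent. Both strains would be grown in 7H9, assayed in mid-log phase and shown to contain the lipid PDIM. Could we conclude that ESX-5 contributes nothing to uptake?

The mutant has multiplied despite a normally lethal loss, which favours any variant that softens the blow. BCG needs ESX-5 to grow, and in its relatives a permeable outer membrane lifts that need. Permeable cells would thus be the favoured neighbours, and their leak could conceal a real uptake defect. For BCG this remains a suspicion.

PDIM cannot dismiss it, since ESX-5 mutants can leak with that lipid present. Compare parent, mutant and complemented mutant in triplicate ampicillin–clavulanate disc assays. Start from the M. marinum doses, 200 and 25 µg, checking that they distinguish the parent from a PDIM-deficient control. Hypersensitivity in both derivatives, despite restored PE_PGRS protein secretion, would point to a secondary defect and leave the uptake question open.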